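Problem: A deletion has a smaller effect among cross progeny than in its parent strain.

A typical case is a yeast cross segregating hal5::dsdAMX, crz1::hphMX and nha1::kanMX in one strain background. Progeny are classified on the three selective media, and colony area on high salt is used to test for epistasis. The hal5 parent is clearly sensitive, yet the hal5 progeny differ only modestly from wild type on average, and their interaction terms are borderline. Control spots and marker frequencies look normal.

Confirm the HAL5 genotype of every segregant by colony PCR before interpreting the effect. D-serine scoring can fail much more often than antibiotic scoring. Parents may behave while progeny do not, and opposing errors preserve 1:1 segregation. With balanced alleles, a random, symmetric error rate e leaves about 1 − 2e of the true effect or interaction.

1. Take template from the stocks used in the salt assay.
2. Mix a primer flanking HAL5 with one inside dsdAMX and one inside HAL5, placed to give different product lengths. Run both parents and a template-free reaction.
3. Redo failed reactions. Restreak any strain giving both products and check its ploidy.
4. Test the antibiotic loci in about 30 strains of assorted genotypes. A confirmed error means typing that locus throughout.
5. Resolve conflicts from single colonies, keep the original scores on record, and refit with unresolved genotypes marked missing.

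The frequency and cause of these errors are poorly established, so calculate your own mismatch rate. Return to plates alone once they have matched PCR across your genotypes on your medium.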